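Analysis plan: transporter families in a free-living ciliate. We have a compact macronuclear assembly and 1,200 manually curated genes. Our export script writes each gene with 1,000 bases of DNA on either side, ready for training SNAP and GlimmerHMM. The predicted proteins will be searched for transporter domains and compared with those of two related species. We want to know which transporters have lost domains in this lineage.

A missed exon can look like a lost domain, so we will first settle how much flanking DNA goes into training. This can matter as much as the number of genes. SNAP may lose up to about ten points of exon sensitivity and specificity with 1,000-base flanks compared with 250, while GlimmerHMM may hold level or gain a little. Evidence across genomes is thin, so we will measure the effect here.

We will reserve one chromosome's curated genes for testing and a separate group for tuning. The remainder will be exported with 250, 500 and 1,000 bases per side, with coordinates shifted and gene lists identical. Both programs will be trained on each export and run across the chromosomes carrying the tuning genes.

Between curated start and stop codons, we will count exons with both boundaries correct, dividing by reference exons for sensitivity and by predicted exons for specificity. Each program will get its own best length. Domain searches will begin after we confirm the ranking on resampled training genes and score the test set once.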